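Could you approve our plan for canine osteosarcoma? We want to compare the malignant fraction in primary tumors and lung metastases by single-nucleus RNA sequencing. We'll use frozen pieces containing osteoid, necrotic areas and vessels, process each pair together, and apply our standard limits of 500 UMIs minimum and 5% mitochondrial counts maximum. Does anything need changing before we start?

I'd pause over using one inherited number to disqualify material that nobody has inspected. If some legitimate cases lack the expected property, they vanish together, and the remainder appear to vindicate the rule. Vaccine screening has an example: requiring measurable particles can eliminate an antigen-peptide fusion that looks unassembled yet raises strong antibody responses.

You are requiring low mitochondrial content, which nuclei from dying areas may lack. If those are largely malignant, whichever site has more necrosis could wrongly seem to contain less cancer.

In anaplastic thyroid carcinoma, death within the tumor can give mitochondria-rich profiles that include many malignant cells, so that a 5% limit removes most of some samples. I can only suspect this in your dogs, but you can check. Save adjacent sections, aim for a RIN of 7 or better, and initially exclude only nuclei above about 50%. Cluster, then inspect those that 5% would have rejected. Real populations should have recognizable lineages and adequate counts, with cleaved caspase-3 in the sections supporting death before isolation. If so, include them in your fractions. If they are featureless and track poor preparations, return to your strict limit.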